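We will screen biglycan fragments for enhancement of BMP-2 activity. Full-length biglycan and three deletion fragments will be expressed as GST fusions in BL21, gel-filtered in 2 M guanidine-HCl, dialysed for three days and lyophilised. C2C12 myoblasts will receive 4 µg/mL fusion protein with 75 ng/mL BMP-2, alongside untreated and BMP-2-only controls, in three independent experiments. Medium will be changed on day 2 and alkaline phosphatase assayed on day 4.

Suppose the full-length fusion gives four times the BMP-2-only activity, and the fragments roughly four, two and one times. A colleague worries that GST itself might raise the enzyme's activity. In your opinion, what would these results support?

GST fusion screening works best with soluble domains that fold independently in bacteria and need no modification. Biglycan is a secreted proteoglycan with disulfide-bonded caps and a cooperatively folded leucine-rich repeat core. Made in BL21 and passed through guanidine and lyophilisation, it will lack its sugar chains and may be imperfectly folded. That does not erase a positive result, but an inactive fragment could have lost either a functional site or its structure.

For GST to explain the enhancement, it would have to raise activity about fourfold. Yet one fusion carries the same tag through the same preparation and gives only the BMP-2 baseline. At equal mass, shorter fusions actually supply more GST. Provided that fragment is comparably soluble, it is a good internal argument against the colleague's concern.

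Bacterial endotoxin could also vary between preparations, but it would have to produce a large stimulation, whereas inflammatory signalling generally opposes BMP-driven differentiation. It is an unlikely source of the fourfold rise.

The results would therefore support enhancement of BMP-2-induced alkaline phosphatase by the biglycan core sequence, without a requirement for glycosaminoglycan chains. One fragment retains essentially full activity at this dose, one retains some, and one shows none. GST alone is a reasonable confirmatory control, but is unlikely to change that reading. Fusion-only wells would confirm dependence on BMP-2, while equimolar titrations and solubility checks should precede assigning the activity to a particular deleted region.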